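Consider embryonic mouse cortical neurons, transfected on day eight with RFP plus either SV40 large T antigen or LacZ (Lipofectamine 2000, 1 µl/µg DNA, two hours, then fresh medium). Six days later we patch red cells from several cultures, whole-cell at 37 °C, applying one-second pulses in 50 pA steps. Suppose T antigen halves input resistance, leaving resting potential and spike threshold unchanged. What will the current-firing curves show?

In current clamp, a sustained pulse moves the membrane potential by approximately the injected current multiplied by the input resistance. One second is much longer than the membrane time constant, typically tens of milliseconds, so the voltage has time to settle, and the neuron fires if that displacement carries it from rest to threshold. The smallest effective current, the rheobase, is therefore roughly the gap between rest and threshold divided by the input resistance.

We might wonder whether lipofection itself injures the membrane enough to spoil firing in both groups. To hide the comparison, that injury would have to be severe and still present when we record. Here the lipid dose is low, exposure lasts only two hours, and the cells then have six days in fresh medium. Acute membrane disturbances resolve well within that time, and badly injured cells will mostly have died. Our LacZ neurons also receive the same treatment, so any lingering effect is shared and cannot explain a difference between the curves.

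We can therefore work directly from the resistance. With the voltage gap unchanged and the resistance halved, we need about twice the current to reach threshold. As a rough illustration, a 20 mV gap in a 200 MΩ control neuron requires 100 pA, whereas the same gap in a 100 MΩ T antigen neuron requires 200 pA. That is a difference of two of our 50 pA steps, which we should resolve when averaging across cells. The exact slope and maximum rate also depend on capacitance and voltage-gated currents, so we cannot fix those from resistance alone.

We expect the T antigen curve to lie to the right of the LacZ curve, with about double the rheobase and fewer spikes at a given current over the rising range. The neurons will still fire, but will need stronger input to do so.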